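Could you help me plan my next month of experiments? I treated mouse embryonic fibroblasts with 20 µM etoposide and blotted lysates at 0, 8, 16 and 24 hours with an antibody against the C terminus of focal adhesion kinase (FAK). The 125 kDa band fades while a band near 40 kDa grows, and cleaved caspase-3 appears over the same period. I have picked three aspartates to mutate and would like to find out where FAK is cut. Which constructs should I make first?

Hold the constructs until you know whether the small band needs FAK at all. DNA damage can induce FAK-related non-kinase (FRNK), a roughly 40 kDa protein made from an internal promoter. It matches FAK's C terminus, so its synthesis alongside independent FAK loss looks like cleavage, even with caspases active. Endogenous FRNK would appear whichever mutant you expressed.

1. Map your antibody's epitope against FRNK, which starts at methionine 693, and choose a time when your band is strong.

2. Give priority to treating fibroblasts that lack full-length FAK, with matched controls. Check that the allele disrupts an upstream exon and spares the FRNK transcription unit. A band that still appears cannot be a fragment of full-length FAK.

3. Block caspases with QVD-OPh, or use Bax/Bak double-knockout cells, and confirm the block. FRNK should persist, whereas a caspase product should disappear.

4. Add 0.2 µg/mL actinomycin D or 5 µg/mL cycloheximide with the etoposide. Both suppress FRNK, but they can also alter apoptosis, so this is only supporting evidence.

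5. Run RT-PCR for FRNK's unique noncoding first exon, a FAK-only region and a shared region. FRNK induction predicts a rise, no change and a rise, respectively. Shared primers alone cannot identify the transcript.

6. Confirm by deleting the FRNK-specific noncoding region. The band should vanish while FAK expression is preserved.

If the band is FRNK, investigate FAK's decline separately. Protection by E64d and colocalization with LAMP2 would suggest lysosomal degradation, although E64d also inhibits calpains. For imaging, pair your antibody with one against the kinase region and mark adhesions with paxillin.

Many cell lines do not induce FRNK, and caspases really do cut FAK in some settings. Return to your aspartates if the band requires both FAK and caspases. For now, report "a 40 kDa C-terminal immunoreactive band, consistent with induced FRNK," with FAK loss and caspase activation as concurrent observations.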